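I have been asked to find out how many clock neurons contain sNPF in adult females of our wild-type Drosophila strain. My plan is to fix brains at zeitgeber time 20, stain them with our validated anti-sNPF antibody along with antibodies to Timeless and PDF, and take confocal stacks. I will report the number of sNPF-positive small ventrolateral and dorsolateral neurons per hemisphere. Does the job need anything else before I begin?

A hasty count could come out far too low if it used driver-dependent GFP as a stand-in for the peptide. At least one sNPF-GAL4 line rarely marks these cells in adults, so with a driver I would first need counts for my own stock, reporter and sex. Here, though, my signal comes from a validated antibody binding the peptide itself. No transgene has to switch on, which leaves no driver to check. I will stain with the usual controls, score sNPF within the identified clock neurons, and report those numbers.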